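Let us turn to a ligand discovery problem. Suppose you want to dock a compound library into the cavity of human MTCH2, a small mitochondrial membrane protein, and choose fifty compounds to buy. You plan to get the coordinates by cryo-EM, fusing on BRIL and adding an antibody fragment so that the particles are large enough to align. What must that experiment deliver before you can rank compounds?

Particles align on their added mass, and that helps the target most when the connection is rigid. With MTCH2, careful BRIL design gives you clear BRIL but no buildable target, and therefore no cavity to dock into. Transplant the nanobody-binding loop of its relative UCP1, and you get maps of about 3–4 Å that support a model. So put UCP1 residues 198–218 in place of 203–222, with L199V, A200Y and T226A. Add adapted nanobody pMb65, NabFab and anti-Fab nanobody, refine with a mask on MTCH2, and take your docking coordinates from that map.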